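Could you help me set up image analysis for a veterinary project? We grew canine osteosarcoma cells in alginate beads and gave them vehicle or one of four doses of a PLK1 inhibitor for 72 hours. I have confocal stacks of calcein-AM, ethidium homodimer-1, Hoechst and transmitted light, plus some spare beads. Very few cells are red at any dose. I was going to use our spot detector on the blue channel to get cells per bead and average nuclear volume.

PLK1 inhibition disrupts mitosis, so your treatment may damage the very structure you plan to count. A cell that loses its Hoechst signal would vanish from your table, while a fragmented nucleus could count several times. Sparse ethidium staining excludes neither possibility, because it reports membrane damage.

Outline cell bodies in calcein, with no nuclear seeds or roundness filter. Add ethidium-positive cells, flag bodies visible only in transmitted light, and list inseparable colonies separately by number and size.

Next, segment DNA independently, setting thresholds from background and vehicle cells at matching depths and retaining small fragments. Assign each piece to its enclosing body, then score that body's nucleus as intact, fragmented or undetectable.

For each bead, report total cells, the fragmented fraction, and f = cells without detectable nuclei / all cells. Show nuclear volume beside f, leaving it missing for undetectable nuclei.

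Your inhibitor may not cause signal loss, so check blinded manual body counts at every dose. If nuclei seem absent, fix spare beads and stain for lamin before concluding that they are gone.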